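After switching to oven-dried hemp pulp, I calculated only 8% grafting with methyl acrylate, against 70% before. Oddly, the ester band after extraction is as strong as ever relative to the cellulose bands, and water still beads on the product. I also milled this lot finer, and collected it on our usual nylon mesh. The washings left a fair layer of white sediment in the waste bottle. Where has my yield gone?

Most likely it's in the waste bottle, because the finer milled fibre passed through your mesh. The unchanged ester to cellulose ratio after extraction suggests that the grafting worked about as well as before, and the beading agrees. Losing just over a third of a product grafted at 70% would give an apparent 8%.

To check, collect some sediment, wash it with water, extract it with acetone, dry it and run an IR. Cellulose and ester bands together mean lost grafted fibre, whereas free poly(methyl acrylate) dissolves in the acetone. If the bottle held only this run, recover all the solid and add its extracted dry mass to your product. Otherwise, repeat the run rather than report the 8%.

A smaller contribution could come from the starting mass. If you weighed the pulp before drying or milling, you counted water or mill losses as fibre, so weigh it after both.

Next time, use a preweighed fine sintered crucible for collection, washing and drying, or centrifuge if it clogs. Keep the washings until you have the final weight, and refilter any that look cloudy. A blank without monomer taken through the same workup will show your handling loss. If that stays above a few percent, go back to the coarser grind.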